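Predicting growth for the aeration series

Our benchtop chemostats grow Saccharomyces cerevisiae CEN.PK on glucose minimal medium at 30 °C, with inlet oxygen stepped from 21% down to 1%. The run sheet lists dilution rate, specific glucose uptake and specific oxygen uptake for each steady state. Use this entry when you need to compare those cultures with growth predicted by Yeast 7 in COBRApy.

1. Fix r_1714 (glucose) and r_1992 (oxygen) at the measured uptakes, written as negative fluxes. Glucose alone cannot capture the onset of fermentation.

2. Always set `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. This unsupported mitochondrial aspartate transport permits a loop that exaggerates growth at high glucose-to-oxygen ratios, even with both uptakes fixed.

3. Maximize growth with and without that block, and plot prediction minus measurement against the ratio. The high end should improve while good predictions barely move.

4. If the high end still overshoots, fix the worst condition's growth at its optimum and minimize summed absolute flux. Inspect outsized exchanges and internal fluxes far exceeding glucose uptake, since loops that persist probably feed growth.

5. Check those reactions against documented protein functions. Close unsupported ones separately, rerunning every steady state, so each effect is traceable.

6. Adjust ATP maintenance last, because it cannot remove a faulty reaction. Report slope and residuals, as correlation misses scale errors.

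This correction is untested without oxygen, so validate any nitrogen-only runs separately against measured growth.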